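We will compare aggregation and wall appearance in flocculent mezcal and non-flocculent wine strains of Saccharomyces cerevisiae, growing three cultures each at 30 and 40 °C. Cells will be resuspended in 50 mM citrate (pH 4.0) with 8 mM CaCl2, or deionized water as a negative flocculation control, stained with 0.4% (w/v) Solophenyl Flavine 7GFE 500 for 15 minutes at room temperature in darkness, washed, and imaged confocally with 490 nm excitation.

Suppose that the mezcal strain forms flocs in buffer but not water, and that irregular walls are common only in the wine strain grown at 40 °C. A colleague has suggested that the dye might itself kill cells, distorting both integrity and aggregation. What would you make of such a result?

Following the cells from culture into stain, I expect this large, charged dye to bind wall polysaccharides and stay mostly outside the membrane. Wall-binding dyes can disturb growing yeast, but 15 minutes without nutrients allows little wall construction, and substantial killing seems unlikely. Even dead yeast generally keep their wall shape and can flocculate, because flocculation relies on existing surface lectins and calcium.

Could the dye create the pattern anyway? Every sample receives it, so general damage should also appear at 30 °C and in the mezcal strain, while dye-driven clumping should also affect the wine strain. Selective damage to heated wine cells is conceivable, but would itself imply that they were more vulnerable.

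Next comes washing, which removes free dye but could also disperse flocs or lose fragile cells. Those losses would tend to hide the features, and both reached the microscope.

I would therefore take the result at face value. The mezcal strain flocculates in a manner consistent with calcium-dependent adhesion, and it maintains normal wall appearance at 40 °C better than the wine strain does. Dye toxicity is an unlikely explanation. The images describe wall morphology, without establishing viability or showing that flocculation causes heat tolerance.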